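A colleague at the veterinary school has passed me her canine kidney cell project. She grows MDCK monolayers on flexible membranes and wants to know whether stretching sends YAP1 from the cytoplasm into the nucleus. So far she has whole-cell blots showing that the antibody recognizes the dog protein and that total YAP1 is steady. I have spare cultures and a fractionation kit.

The kit is a reasonable start for localization, provided I immunostain sister membranes. Extraction drains nuclear YAP1 in some labs' hands, for reasons still unknown. Should nuclei stain brightly while the blot says soluble, I'll suspect leakage and switch to crosslinking live cells with 1 mM DSP for half an hour. After a Tris quench, 6 M guanidine should remove actin and most other proteins but leave YAP1 with chromatin. DTT then frees it from the washed pellet. That approach rests mostly on human cells, so I'd try hers with and without DSP.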